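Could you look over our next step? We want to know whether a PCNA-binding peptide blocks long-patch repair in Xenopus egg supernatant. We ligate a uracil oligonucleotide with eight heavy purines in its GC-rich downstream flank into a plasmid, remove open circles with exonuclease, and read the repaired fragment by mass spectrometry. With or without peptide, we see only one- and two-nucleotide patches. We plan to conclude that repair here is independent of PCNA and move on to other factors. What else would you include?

Hold that conclusion, because your control has no long patches for the peptide to block. Your ligated circles are relaxed, and in egg extract that alone can keep almost every patch to two nucleotides or fewer. Negatively supercoiled DNA should give you a majority of longer ones, despite the topoisomerases in the extract.

1. Make the topology comparison your priority. Divide the exonuclease-treated plasmid, incubating one half with DNA gyrase and ATP for about three hours at 37°C and the other without gyrase. Recover both by phenol extraction and precipitation.

2. Verify the conversion on a chloroquine or intercalator-free gel. With ethidium, the two closed forms look much alike.

3. Prepare further constructs in the same way. Include downstream flanks with less GC, which can allow longer patches, and a separate construct with ¹³C/¹⁵N labels on the 5′ side. Most egg extract products lose a little upstream DNA, so you are probably overcounting single-nucleotide events.

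4. Test both topologies with and without peptide in one session. Begin near 150 nM plasmid and 1.5 µg/µl extract protein, and add a second extract concentration. Do not pre-incise the lesion, as that promotes one-nucleotide repair. Follow each condition over time, allowing about an hour for the control to finish.

5. Cut out the labeled fragment and collect negative-ion electrospray spectra. Mass equals charge × (m/z + 1.008). Allow +14 Da for U becoming T and about −15 Da per labeled purine replaced. Express each peak height as a share of all repair products, and score loss of all eight labels as a minimum length.

6. State topology, sequence and extract concentration beside every distribution, and judge the peptide where the control actually makes long patches.

The topology effect rests on little evidence, its mechanism is unknown, and it may be modest in human extracts. Your peptide-free pair will show how much it matters in your hands.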